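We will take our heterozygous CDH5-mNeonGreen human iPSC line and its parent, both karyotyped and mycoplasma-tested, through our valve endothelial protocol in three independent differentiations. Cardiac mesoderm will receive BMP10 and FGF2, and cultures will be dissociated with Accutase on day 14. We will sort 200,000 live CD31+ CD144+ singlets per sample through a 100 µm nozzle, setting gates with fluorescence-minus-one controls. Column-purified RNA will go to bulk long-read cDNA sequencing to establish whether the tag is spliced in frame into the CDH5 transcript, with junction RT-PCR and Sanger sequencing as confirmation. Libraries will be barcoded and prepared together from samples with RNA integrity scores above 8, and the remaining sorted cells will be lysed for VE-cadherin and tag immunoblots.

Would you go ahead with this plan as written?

The question here is about transcript structure, which makes it forgiving of most things that could go wrong upstream. Accutase could trim some surface VE-cadherin and dim the CD144 signal, but that would mainly cost sorting yield, and would not change how the message had been spliced. Likewise, cells with imperfect valve identity should still express plenty of CDH5 if they pass both endothelial gates. Because the sort does not select on mNeonGreen, and the untagged allele can supply CD144, cells with a faulty tagged transcript are unlikely to be excluded.

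On the sequencing side, 200,000 cells should give enough RNA for an amplified cDNA library. The tagged message will be roughly five kilobases, so some reads will be incomplete, but with intact RNA and an abundant transcript I would expect ample coverage across the insertion. Long-read indel errors could mimic a frameshift, and template switching could mimic an odd splice. Consensus across three differentiations, the parental control and Sanger sequencing of the junction should separate these from real events.

The subtler risk is that nonsense-mediated decay hides a misspliced product, leaving only correct reads visible. A substantial loss should show up as a shortage of tagged relative to untagged reads, allowing for length bias, while a minor one would not overturn the conclusion that an in-frame transcript is made. The immunoblots then test independently for a fusion about 27 kDa larger than native VE-cadherin.

Yes, I would go ahead as written. The plausible routes to a wrong answer are already covered by the controls in the plan.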